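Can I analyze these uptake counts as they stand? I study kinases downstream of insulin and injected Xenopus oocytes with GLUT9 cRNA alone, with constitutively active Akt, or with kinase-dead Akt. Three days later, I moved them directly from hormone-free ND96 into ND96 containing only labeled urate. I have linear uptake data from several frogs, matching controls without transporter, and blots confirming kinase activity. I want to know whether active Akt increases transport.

Responses to insulin through the oocyte's endogenous receptor are much stronger without external K⁺, and ND96 can hide them. When an experiment depends on that receptor, it makes sense to replace KCl with NaCl during treatment and uptake.

Your experiment does not depend on it. You added no hormone, your kinase is constitutively active, and you have confirmed its activity. There is no receptor response for the buffer to mask, so go ahead with your ND96 data.

Subtract the matching no-transporter background from each group and calculate group means for each frog. Compare active Akt with both kinase-dead Akt and GLUT9 alone, treating frog as a blocking factor so that oocytes from one animal are not counted as independent biological replicates. Report the difference in uptake and the fold change, with confidence intervals, and state the buffer.

An increase specific to the active kinase would support the conclusion that Akt activity raises GLUT9-mediated uptake under these conditions. Whether it changes surface abundance or transport per molecule would need a separate measurement.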